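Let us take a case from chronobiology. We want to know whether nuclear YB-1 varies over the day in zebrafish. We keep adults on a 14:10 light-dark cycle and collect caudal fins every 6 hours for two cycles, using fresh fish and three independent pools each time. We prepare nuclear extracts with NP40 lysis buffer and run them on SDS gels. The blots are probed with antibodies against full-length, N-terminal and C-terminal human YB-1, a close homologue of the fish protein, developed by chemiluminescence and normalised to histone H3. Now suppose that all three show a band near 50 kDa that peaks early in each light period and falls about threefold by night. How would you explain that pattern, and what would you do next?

Let's start with the antibodies, which were made for human protein and rely on conserved epitopes. YB-1 is well conserved and typically runs near 50 kDa despite its smaller calculated mass. An impostor would have to share that mobility and be recognised by antibodies against both ends, so we can consider cross-reactivity unlikely.

Then we have NP40 fractionation, which works best on dispersed cells, whereas fins contain bony rays and tough matrix. Incomplete lysis could leave abundant cytoplasmic YB-1 in our nuclear pellet, and H3 would not correct for it. But contamination would have to vary about threefold with time of day, across independent pools and both cycles. We would more likely get scatter or a background that flattens the rhythm, and a tubulin blot will check this.

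So we read this as a real daily rhythm in nuclear YB-1, peaking early in the light period, plausibly through regulated nuclear entry or retention. Next we blot total and cytoplasmic extracts and immunostain fins, since constant total protein would point to redistribution. We also sample more frequently in constant darkness. Persistence would indicate circadian clock control, whereas immediate loss would suggest that the light cycle drives it directly.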